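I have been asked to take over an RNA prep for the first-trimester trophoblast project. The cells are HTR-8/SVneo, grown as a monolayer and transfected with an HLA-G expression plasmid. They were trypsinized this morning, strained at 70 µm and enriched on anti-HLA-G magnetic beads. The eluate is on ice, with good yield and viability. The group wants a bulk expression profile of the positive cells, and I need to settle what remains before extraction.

When would this eluate need more cleaning? With digested villi, pieces of the multinucleated syncytial covering stain weakly for HLA-G and come through bead selection. I would then need to find them under the microscope and separate them by size, or their RNA would distort the profile.

These cells, however, came from a line that grows as individual mononucleated cells. No villous covering ever entered the tube, so picking by size would only cost time and material. I will pellet the eluate, wash it in cold PBS and lyse it as usual.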